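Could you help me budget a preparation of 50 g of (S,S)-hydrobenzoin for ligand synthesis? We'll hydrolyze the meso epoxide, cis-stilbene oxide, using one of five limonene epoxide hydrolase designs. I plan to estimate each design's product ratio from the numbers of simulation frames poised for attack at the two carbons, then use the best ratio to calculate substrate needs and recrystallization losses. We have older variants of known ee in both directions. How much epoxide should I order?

Measure the ee of all five designs in small reactions before placing the bulk order. Your estimated ratios are near-attack conformation counts, and for this enzyme and epoxide they favor the wrong enantiomer about as often as the right one. More simulation won't improve matters. You could buy enough material for the whole batch and turn most of it into (R,R) diol.

To earn any role in excluding designs, the counts would have to recover both preferences among your older variants and beat a constant guess of the commoner product. With only five candidates, going straight to chiral HPLC is simpler.

DFT comparison of the competing transition states can't supply your budget figure either. On limited evidence from highly selective enzymes, it gives the direction, but errors of around 5 kJ/mol in the gap make it unsuitable for predicting a ratio.

For a design favoring (S,S), the desired fraction of the diol is (1 + ee)/2, with ee as a decimal. Divide your target moles by that fraction, by the measured diol yield, and by the (S,S) recovery from a trial recrystallization. Order that many moles of epoxide.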